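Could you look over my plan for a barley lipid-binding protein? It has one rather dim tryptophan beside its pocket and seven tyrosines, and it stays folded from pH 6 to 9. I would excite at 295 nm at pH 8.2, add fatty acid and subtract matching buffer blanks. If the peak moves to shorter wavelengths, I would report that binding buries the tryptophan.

First replace that tryptophan with phenylalanine, and scan this variant beside your protein and buffer, with and without fatty acid. Match concentrations, pH and settings. In the BLUF domain of the bacterial photoreceptor AppA, 295 nm light produces considerable fluorescence around 345 nm with no tryptophan left in the sequence. Anything similar in your preparation would survive the blank and could shift the peak whenever the tryptophan merely brightened.

If the variant's contribution is negligible, proceed. Otherwise repurify it, and if that helps, clean both proteins alike and repeat. For a persistent signal, titrate from pH 6 to 9. Should emission and 295 nm absorbance climb reversibly, try a lower pH that preserves binding. Failing that, incorporate 7-azatryptophan, excite at 310 nm and read at 380 nm, checking binding and an unlabelled control.

"Does anyone know what is glowing in AppA?"

It isn't settled. Ionized tyrosine is the best guess, because the absorbance titrates near pH 8, but a co-purified protein could emit similarly. The variant reveals either, so make it before you start the binding series.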